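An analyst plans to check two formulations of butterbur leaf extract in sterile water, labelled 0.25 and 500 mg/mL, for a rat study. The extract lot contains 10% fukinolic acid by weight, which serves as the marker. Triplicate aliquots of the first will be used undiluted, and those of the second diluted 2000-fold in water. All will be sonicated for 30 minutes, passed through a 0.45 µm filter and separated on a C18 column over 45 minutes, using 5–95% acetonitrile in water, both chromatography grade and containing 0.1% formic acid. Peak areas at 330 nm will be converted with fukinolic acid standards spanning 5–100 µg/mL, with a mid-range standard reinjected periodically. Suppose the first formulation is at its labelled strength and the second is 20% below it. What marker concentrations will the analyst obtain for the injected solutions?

The first formulation contains 250 µg/mL of extract, so at 10% it carries 25 µg/mL of fukinolic acid. The second actually contains 400 mg/mL, which becomes 200 µg/mL of extract after the 2000-fold dilution, or 20 µg/mL of marker. Both fall comfortably within the standards.

One possible concern is a peak from the water or mobile phases eluting with the marker. To hide the shortfall, it would need an area equivalent to 5 µg/mL of a strongly absorbing caffeoyl compound. Sterile water, chromatography-grade acetonitrile and dilute formic acid absorb almost nothing at 330 nm, so interference on that scale is implausible, and a water blank would confirm its absence.

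The marker could also be lost through oxidation during sonication or adsorption to the filter. However, it is water-soluble, the treatment is brief, and both solutions are processed at nearly the same concentration. With a cool bath and a low-binding filter, any loss should be small and similar for both, leaving their ratio intact.

The analyst should therefore obtain about 25 µg/mL for the first injected solution and about 20 µg/mL for the second. These correspond to 0.25 and 400 mg/mL of extract in the original formulations, or 100% and 80% of label.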